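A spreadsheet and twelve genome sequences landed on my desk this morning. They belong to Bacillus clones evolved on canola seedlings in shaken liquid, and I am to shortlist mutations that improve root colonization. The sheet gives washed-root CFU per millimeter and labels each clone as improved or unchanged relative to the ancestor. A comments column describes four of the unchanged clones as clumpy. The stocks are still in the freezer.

My shortlist can only be as good as those labels. Clumpy clones can build thick biofilm that slides off during washing, leaving an ordinary count. If that happened here, I would be using strong colonizers as negatives and dismissing their mutations. Washing harder would only widen the error.

Before comparing variants, I will retest the clones and ancestor with two sets of at least six seedlings each, colonized for 48 hours. All roots get two unhurried dips, with extra plants photographed on either side of the rinse. One set supplies direct counts. Each plant in the other goes into fresh medium with a sterile partner for 48 hours at about 90 rpm, and then I will dip, disperse and plate the partner's root.

I will keep mean log CFU/mm from the two assays as separate traits. A clone that sheds heavily and outspreads the ancestor gets relabeled as improved, even with a flat direct count. Spread mixes donor load, release, attachment and growth, so it will not tell me which process a mutation affects.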